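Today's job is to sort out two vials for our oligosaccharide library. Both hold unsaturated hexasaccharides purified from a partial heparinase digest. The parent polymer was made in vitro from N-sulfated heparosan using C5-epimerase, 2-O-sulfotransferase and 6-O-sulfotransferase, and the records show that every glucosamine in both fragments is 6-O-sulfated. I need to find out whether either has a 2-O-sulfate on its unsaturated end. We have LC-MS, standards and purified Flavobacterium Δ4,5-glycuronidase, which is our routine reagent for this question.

The routine test assumes that only a 2-O-sulfate will keep active glycuronidase from removing the end residue. I know that assumption breaks down for 3-O-sulfated tetrasaccharides from heparin. They often stay intact with a free 2-OH, and a missing 6-O-sulfate next door probably contributes. With such samples I would rely on Δ4,5 2-O-sulfatase and on the roughly 2 nm downward shift in the untagged absorbance maximum.

Could these vials belong in that category? The polymer never met a 3-O-sulfotransferase, so it has no 3-O-sulfates. The fragments are also hexasaccharides, and they have the neighboring 6-O-sulfate that the enzyme likes. I can go ahead with our normal assay.

1. I will run each compound untreated to record its mass, retention time and area at 232 nm.

2. I will split each sample, adding glycuronidase to one half and buffer to the other, and incubate them under our established conditions.

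3. In parallel, I will digest one standard with a free terminal 2-OH and one with a terminal 2-O-sulfate. The first must disappear and the second must remain, or I will repeat the run with fresh enzyme.

4. I will reinject everything. Cleavage should remove the parent's 232 nm signal and leave a pentasaccharide. I will look for that product by mass, since it will no longer have the unsaturated chromophore.

5. If a compound is cleaved, I will record a free terminal 2-OH. If it is untouched and the controls behave, I will record a terminal 2-O-sulfate. If only part is consumed, I will extend the incubation and check the purity before deciding.

The labels will refer only to the terminal residue, because this digestion says nothing about the internal uronic acids. That is all the library needs, so one set of incubations should finish the job.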